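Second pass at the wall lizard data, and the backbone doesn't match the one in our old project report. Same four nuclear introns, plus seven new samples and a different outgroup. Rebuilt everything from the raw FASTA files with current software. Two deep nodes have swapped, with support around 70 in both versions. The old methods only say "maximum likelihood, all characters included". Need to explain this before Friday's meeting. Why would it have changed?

My best bet is the new outgroup, though nodes with support around 70 can flip with almost any change. Root both trees identically on shared samples, and if they still differ, test these in order:

1. The outgroup may attract long branches. Rerun with the old one.
2. The new samples may shift the signal. Drop them, and check for hybrids or paralogues if that restores the backbone.
3. The alignment, model or gap treatment may differ. "All characters included" could mean untrimmed or indels coded, so try both, ideally with the old alignment.

Also compare the four gene trees, since conflict is common in wall lizards, and run an AU test on both backbones in IQ-TREE. If neither is rejected, tell Friday's meeting that these introns don't resolve those nodes.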